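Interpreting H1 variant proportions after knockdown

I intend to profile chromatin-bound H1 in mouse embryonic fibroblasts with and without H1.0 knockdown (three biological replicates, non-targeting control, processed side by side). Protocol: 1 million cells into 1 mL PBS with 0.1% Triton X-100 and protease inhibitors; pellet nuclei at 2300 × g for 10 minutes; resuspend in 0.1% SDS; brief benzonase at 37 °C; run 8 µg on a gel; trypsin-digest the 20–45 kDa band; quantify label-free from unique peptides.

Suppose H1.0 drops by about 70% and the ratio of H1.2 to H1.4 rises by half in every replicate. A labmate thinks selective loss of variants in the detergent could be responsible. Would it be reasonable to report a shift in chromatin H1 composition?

Yes, report a shift in chromatin H1 composition, with H1.0 down about 70% and the H1.2 to H1.4 ratio up about 1.5-fold.

For your labmate's explanation to work, the detergent would have to strip variants differently in knockdown and control nuclei. Triton at 0.1% permeabilises membranes but does little to the largely electrostatic binding of H1 to chromatin, and extracting H1 in bulk takes salt well above that in PBS. Any small, variant-specific loss should be shared by samples processed side by side and largely cancel in the comparison. It is a poor explanation for a 50% rise in every replicate. Show the three replicate ratios alongside their controls.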